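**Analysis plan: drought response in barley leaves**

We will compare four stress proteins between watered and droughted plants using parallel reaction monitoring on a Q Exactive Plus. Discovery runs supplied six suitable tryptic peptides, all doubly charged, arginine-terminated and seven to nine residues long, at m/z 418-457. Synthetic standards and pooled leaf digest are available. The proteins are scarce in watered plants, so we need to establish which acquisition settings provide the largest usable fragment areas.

**Energy series.** Each standard will first be acquired at a direct collision energy (CE) of 10, the minimum available, and then in increments of 2 until its signal clearly decreases. We expect most optima at 10-12. We will not center the series on the conventional normalized collision energy (NCE) of 27. By CE ≈ NCE × (m/z ÷ 500) × 0.9, that would place it near 21, where these easily cleaved peptides probably lose useful fragments to further breakage.

**Interpretation.** Individual and summed areas will be plotted for approximately ten of the most intense fragments. An interior peak will not be required. Where the area is greatest at 10, we will report a maximum at the instrument limit and state that the true optimum may be lower.

**Selection.** Quantifiers will be chosen for freedom from interference in leaf digest. Each quantifier's curve will determine the final CE, subject to adequate qualifier signal.

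**Confirmation.** Final settings and NCE 27 will be compared in triplicate. Evidence for the expected range is sparse, so our measurements will take precedence.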